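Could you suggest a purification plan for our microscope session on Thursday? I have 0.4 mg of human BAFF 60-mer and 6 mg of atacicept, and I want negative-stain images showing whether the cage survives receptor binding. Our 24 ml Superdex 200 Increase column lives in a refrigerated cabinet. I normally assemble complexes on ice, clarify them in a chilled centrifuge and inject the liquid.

Move the column, buffer and collector to room temperature on Wednesday. This complex precipitates almost entirely on ice, so your normal injection could contain only unbound atacicept. Warming brings the particles back into solution.

1. Exchange both proteins into 20 mM HEPES pH 8.2, 130 mM NaCl. Combine your BAFF with about 4.2 mg atacicept in roughly 140 µl.
2. Chill a few microliters, then let them warm. Proceed if the cloudiness disappears. Only if it persists should you try dilution, more receptor or a monovalent binder.
3. Give the batch an hour on ice and a brief spin at 4°C. **Save the pellet**, and hold the liquid until you have checked it for BAFF.
4. Dissolve the pellet in room-temperature buffer, and do not chill it again, even for clarification.
5. Run the column at 0.6 ml/min and confirm both proteins in the early peak by SDS-PAGE.
6. Stain at about 20 µg/ml with 2% uranyl formate, alongside BAFF alone. Look for separate coated cages near 340 Å, against 220 Å for bare ones.

Recovery is not established, so measure yours before promising material to anyone else.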